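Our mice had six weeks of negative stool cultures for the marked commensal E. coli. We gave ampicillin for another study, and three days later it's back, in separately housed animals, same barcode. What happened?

Most likely it never left. Stool cultures measure shedding, and E. coli can persist in gut contents or mucus through weeks of negative pellets. It then bloomed when ampicillin removed its competitors. Three days is ample, and plating often misses anything under about 100 CFU/g. Reappearance in separately housed mice argues for independent regrowth, although the barcode alone cannot exclude a shared source.

- Test the recovered isolate and original stock for ampicillin susceptibility. Resistance, including from the marker, would explain growth during treatment. A susceptible strain could rebound once drug levels fell, or be protected by neighbors' beta-lactamases.
- Check for reintroduction, the next likeliest cause, by culturing the ampicillin solution and shared dosing equipment. Finding the strain in treated mice that never received it would point to transfer.
- Exclude plating contamination with fresh pellets, fresh reagents and a buffer blank.

To confirm persistence, run barcode qPCR on any archived negative pellets. If you have untreated mice from that cohort, enrich whole pellets overnight in selective broth. At necropsy, take a final pellet and culture contents and mucosa from the proximal small intestine, ileum, cecum and colon separately, since carriage may be regional. If pellets stay negative, ampicillin challenge of any remaining mice with clean equipment is another sensitive test.

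Meanwhile, treat these mice as colonized, tell whoever runs the other study, and report those six weeks as "below detection in stool" rather than "cleared."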